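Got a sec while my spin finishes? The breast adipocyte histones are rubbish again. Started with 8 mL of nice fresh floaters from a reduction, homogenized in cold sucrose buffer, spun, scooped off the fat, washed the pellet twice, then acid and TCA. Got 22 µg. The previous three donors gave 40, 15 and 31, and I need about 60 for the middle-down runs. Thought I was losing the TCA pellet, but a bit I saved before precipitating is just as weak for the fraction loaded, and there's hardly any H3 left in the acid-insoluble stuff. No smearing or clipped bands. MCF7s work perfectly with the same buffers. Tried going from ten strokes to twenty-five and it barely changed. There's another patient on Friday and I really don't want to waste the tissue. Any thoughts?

Your checks put the loss before extraction, probably nuclei leaving with the fat. On Friday, skip nuclear isolation. Adipocytes have little cytoplasm, so direct acid extracts stay histone-rich and can double or triple your yield.

Drain the washed floaters and Dounce five strokes in 0.33 M sulfuric acid (try one cell volume). Spin at 250 g for ten minutes and remove only the oil. Resuspend pellet and supernatant together, rotate for two hours at 4°C, clear at 100,000 g for an hour and precipitate with 25% TCA.

Check recovery by blotting H3 in equal cell equivalents of cells and extract. Middle-down may need HPLC cleanup.

The other possibility is too few cells, since 8 mL of large adipocytes may hold only around ten million, or 60 µg at perfect recovery. Stain the fat and pellet with DAPI, today if you kept any. Plenty of nuclei in the fat confirms trapping, so re-extract it with 0.2% NP-40, briefly at room temperature. Your 8 mL may suffice, but ask for enough tissue for 25 mL of floaters anyway.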